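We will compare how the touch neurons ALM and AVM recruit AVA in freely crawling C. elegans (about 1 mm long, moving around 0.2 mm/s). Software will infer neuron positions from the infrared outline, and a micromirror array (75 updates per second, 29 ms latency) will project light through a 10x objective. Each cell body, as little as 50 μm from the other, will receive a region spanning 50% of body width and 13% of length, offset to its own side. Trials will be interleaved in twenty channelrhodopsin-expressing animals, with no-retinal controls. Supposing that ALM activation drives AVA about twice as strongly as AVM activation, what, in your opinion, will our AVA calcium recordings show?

Targeting from an outline relies on a transparent animal with predictable anatomy that moves little between imaging and illumination, so I'll check those properties here. At 0.2 mm/s, 29 ms means about 6 μm of travel, or about 9 μm allowing for another update interval. That is small against a region 130 μm long.

That length does mean the regions can overlap along the body when cells are only 50 μm apart, so selectivity depends on the sideways offset. Fortunately, worms crawl on their sides, putting the dorsoventral axis in the image plane. The ALM cells lie dorsolaterally, while AVM lies ventrally and sends its process along the ventral cord. Opposite half-width regions should therefore mostly separate them, provided the ventral side is identified in each animal. Scatter and positioning error will cause some spill, but even 20% each way would, on a rough linear estimate, only reduce a ratio of 2 to about 1.6. Erasing it would take nearly indiscriminate illumination.

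I also wonder whether AVA reports drive proportionally. Its large calcium rises accompany reversals, so stronger input may produce more frequent or longer events rather than taller ones. That would hide the difference in an all-trial average only if both stimuli were near saturation, or if I selected only trials with reversals.

I expect the recordings to show a clearly larger average AVA response to ALM than to AVM stimulation, approaching twofold, with little response in no-retinal controls. I'd average all trials and report reversal probability alongside, since individual reversal transients may look similar.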